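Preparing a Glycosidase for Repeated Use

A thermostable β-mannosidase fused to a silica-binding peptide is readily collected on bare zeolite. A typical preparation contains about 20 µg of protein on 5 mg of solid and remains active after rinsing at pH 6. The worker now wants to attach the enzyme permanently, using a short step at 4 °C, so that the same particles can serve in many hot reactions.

Start with 100 µL of 10% glutaraldehyde, rotate for 1.5 hours, and wash. The familiar 0.5% can leave roughly half the activity removable, because peptide binding is reversible and an amine-free surface requires extensive links between proteins. Verify retention with three five-minute extractions in 1 M betaine, pH 6, which should strip an uncrosslinked control. Ordinary rinsing cannot reveal the weakness. Since 10% is supported by few enzymes, compare lower concentrations when material permits, choosing the lowest that prevents elution while preserving activity.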